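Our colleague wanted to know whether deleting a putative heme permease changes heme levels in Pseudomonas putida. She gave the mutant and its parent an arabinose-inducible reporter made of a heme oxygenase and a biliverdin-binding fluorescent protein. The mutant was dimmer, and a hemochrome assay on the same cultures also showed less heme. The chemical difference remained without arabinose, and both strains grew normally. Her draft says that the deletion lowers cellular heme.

The draft goes beyond the data, because every culture carried an enzyme that destroys heme. Uninduced promoters leak, and a little oxygenase may affect mutant and parent differently without slowing growth. The hemochrome result shows only that the reporter accurately describes cells it may have altered. Without the reporter, this mutant could even have more heme than its parent.

She should grow both strains with induced reporter, uninduced reporter and empty vector, matching medium, heme supply and harvest time. She should then measure heme chemically per unit biomass and calculate R = mutant/parent for each condition. Only the empty-vector R estimates the effect of the deletion alone.

To test dependence on the construct, she can calculate log(R with reporter) − log(R with empty vector), with a confidence interval from biological replicates. Blotting for tagged oxygenase in uninduced cells checks for leakage. The empty-vector result should hold in both the hemochrome assay and a porphyrin fluorescence assay with an unheated blank subtracted.

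For now, her sentence should read, "Heme was lower in the mutant when both strains carried the reporter."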